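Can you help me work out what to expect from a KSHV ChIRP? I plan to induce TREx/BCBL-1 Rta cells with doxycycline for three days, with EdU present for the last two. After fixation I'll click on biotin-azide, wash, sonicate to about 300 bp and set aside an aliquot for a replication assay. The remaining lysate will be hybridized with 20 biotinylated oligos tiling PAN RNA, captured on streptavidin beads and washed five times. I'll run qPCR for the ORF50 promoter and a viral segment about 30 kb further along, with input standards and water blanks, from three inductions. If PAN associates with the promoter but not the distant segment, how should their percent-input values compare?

I want the beads to recover DNA only through PAN and its probes, so I ask what else carries biotin. EdU is present while the virus replicates, and the click reaction is done before the sample is split. Newly made viral DNA throughout the ChIRP lysate is therefore covalently biotinylated. A 300 bp fragment has about 140 thymidine positions, so even 1% substitution would label most new fragments, and streptavidin will hold them through all five washes.

Would percent input cancel this? It corrects for abundance, but both loci are directly capturable. Genuine ChIRP recovery is typically around a percent or less, while labelled DNA could be recovered at many times that. Ordinary bead stickiness or oligo cross-hybridization should be minor by comparison, and water blanks reveal none of these.

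I expect both loci to give high, roughly similar percent-input values, with a ratio near one that masks PAN's real preference. Labelled host DNA competing for beads could lower both without restoring specificity. I would split the sample before clicking and click only the replication aliquot, or use parallel EdU-free cultures. The promoter should then exceed the distant segment, with no-probe, irrelevant-probe and RNase controls confirming dependence on PAN.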